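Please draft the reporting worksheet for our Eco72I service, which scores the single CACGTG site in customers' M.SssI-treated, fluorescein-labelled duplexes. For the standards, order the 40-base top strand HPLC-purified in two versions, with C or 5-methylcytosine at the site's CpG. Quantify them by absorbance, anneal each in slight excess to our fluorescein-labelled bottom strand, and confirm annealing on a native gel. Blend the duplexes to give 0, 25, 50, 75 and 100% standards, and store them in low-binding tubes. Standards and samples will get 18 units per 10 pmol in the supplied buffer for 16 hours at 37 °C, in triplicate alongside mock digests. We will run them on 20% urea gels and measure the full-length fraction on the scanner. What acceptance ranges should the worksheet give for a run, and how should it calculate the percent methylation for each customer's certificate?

Before I set ranges, I need my 100% standard to behave like a fully methylated customer duplex. M.SssI methylates the CpG on both strands, but I would be annealing a methylated top strand to our ordinary bottom strand. My standard would therefore be hemimethylated, with the fluorescein on its unmethylated strand.

I don't know how completely one methyl group blocks Eco72I, and 18 units for 16 hours gives even slow cutting time to accumulate. A nick in the bottom strand would be enough to register as cleavage on a urea gel. If that standard stayed only 70% intact, a customer's half-methylated sample would read about 71%. The curve could still be perfectly linear, with tight triplicates and clean mocks.

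My other worries look smaller. Unannealed labelled strand would escape digestion, but excess top strand and the native gel cover that in the standards. Incomplete digestion will show in the 0% standard, and degraded input will show in the mocks. Absorbance errors should matter little if I blend equal concentrations of labelled duplex.

I'll order a fluorescein-labelled bottom strand with 5-methylcytosine at the site and make the blends from doubly methylated and unmethylated duplexes. The worksheet will define F as the full-length fraction in the digest divided by that in its mock, fit F = a + b × percent methylation, and report (F − a)/b as a triplicate mean with its standard deviation. My provisional limits will be mocks at least 95% intact, F at most 0.05 for the 0% standard and at least 0.95 for the 100%, blends within five percentage points of nominal, and standard deviations no greater than three points. Certificates will read “percent methylation at CACGTG, measured as Eco72I protection against symmetrically methylated standards”, noting that hemimethylated molecules may contribute.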